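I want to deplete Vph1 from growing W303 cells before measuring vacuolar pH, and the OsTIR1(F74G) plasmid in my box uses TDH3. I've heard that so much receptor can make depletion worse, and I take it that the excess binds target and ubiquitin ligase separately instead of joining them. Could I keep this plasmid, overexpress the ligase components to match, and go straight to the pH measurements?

My shortcut depends on a mechanism that is only a possibility. Excess receptor might instead burden the degradation machinery generally, and a lower starting level can make the same residue look like a larger fraction. I can't count on extra ligase to fix either of those.

What is established is that ADH1 already makes the receptor non-limiting. TDH3 depletes no better, leaves a larger fraction of Vph1, and can increase loss before auxin. That last effect could disturb pH in my untreated control. Lowering receptor expression works without my having to know the mechanism, so here is what I'll do.

First, I'll integrate one copy of OsTIR1(F74G) under the shortened ADH1 promoter of about 700 bp. I won't assume that a full-length or multicopy version is equivalent.

Next, I'll put mIAA7-mNeonGreen on the cytosol-facing C-terminus of Vph1, grow the cells to log phase in glucose, and add 0.5 µM adamantyl-auxin. This combination should remove about 90% in 30 minutes and over 95% in 60, with some basal loss remaining.

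Then I'll measure fluorescence in tagged strains with ADH1-driven, TDH3-driven and no receptor, together, at 0, 30, 60 and 120 minutes. For each reading I'll calculate (sample − background) / (no-receptor signal − background).

If TDH3 ends higher, its penalty is real. If it ends level after starting lower, it only adds basal loss. If it ends lower, I'll suspect limiting receptor only if its fractional drop from its own start is larger too. It would earn its place only by leaving less Vph1 at my assay time with acceptable basal loss.

I'll drop the ligase idea and build the ADH1 strain for the pH work.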